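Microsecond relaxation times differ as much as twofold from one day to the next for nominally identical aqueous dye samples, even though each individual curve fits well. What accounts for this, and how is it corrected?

My best bet is that the excitation intensity in the sample is changing. Assuming this is triplet relaxation measured by FCS or a similar method, the observed rate is the triplet decay rate plus an intensity-dependent rate of entry. A change in power or focus therefore gives a different time with an equally good fit.

The causes I'd consider, in order, are these:

- The irradiance varies with alignment, coverslip thickness and focal depth, even at constant power. Measure power at the objective, set the correction collar for maximum brightness per molecule, and always focus at the same depth.
- Dissolved oxygen varies, and it dominates triplet decay in water. This becomes the leading suspect if you purge or seal samples, or use freshly degassed or cold water. Equilibrate them with air or a fixed gas mixture at a controlled temperature. Ordinary room temperature drift alone won't give a factor of two.
- Trace contaminants or aged additives quench the triplet or create radical states. Use fresh solutions and clean chambers, and compare two batches of water.
- The fit is absorbing something else, such as detector afterpulsing or a second dark state. Cross-correlate two detectors if you can, and keep the model and fit window fixed.

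The quickest test is to compare dark-state amplitudes in the data you already have. Faster relaxation with a larger dark fraction points to higher irradiance, whereas faster relaxation with a smaller fraction points to more oxygen or another quencher. In FCS, an accompanying change in diffusion time implicates the focus.

To correct it, record five or six powers each session and fit them globally, reporting the intersystem crossing and triplet decay rates. More simply, extrapolate the relaxation rate to zero power. Run air-saturated rhodamine 6G or rhodamine 110 in water as a daily reference, expecting a triplet lifetime of roughly 2 µs. If that holds steady while your dye wanders, concentrate on sample preparation.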